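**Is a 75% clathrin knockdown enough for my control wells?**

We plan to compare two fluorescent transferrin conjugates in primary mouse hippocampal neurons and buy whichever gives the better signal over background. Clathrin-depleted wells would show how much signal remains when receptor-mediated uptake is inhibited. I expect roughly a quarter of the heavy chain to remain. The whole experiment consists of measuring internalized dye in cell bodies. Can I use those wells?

**Best answer:** Transferrin uptake is already largely lost at 75% clathrin depletion, while synaptic vesicle retrieval in these neurons can remain nearly normal at room temperature, failing around 90%. That gap matters when a transferrin block is used to declare retrieval clathrin-independent. Labs differ on it, so people asking that question should check it in their own cells. You are measuring only somatic transferrin, so the issue doesn't arise. Confirm that uptake drops in the depleted wells, compare both conjugates against them, and use the knockdown as planned.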